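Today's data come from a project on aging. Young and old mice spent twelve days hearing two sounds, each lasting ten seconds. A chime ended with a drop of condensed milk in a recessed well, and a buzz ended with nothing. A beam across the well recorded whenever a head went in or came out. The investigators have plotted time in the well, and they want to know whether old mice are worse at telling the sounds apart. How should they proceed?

They should report entries, time and latency, and add a composite fitted to each mouse. Picture three mice that all know the chime means milk. One camps in the well, one bobs in and out, and one merely gets there early. A plot of time gives full credit only to the first.

So, for every trial, write down entries, percentage of the sound spent in the well, and ten seconds minus first-entry latency. No activity earns three zeros. Decide beforehand how to score latency when the head is already in.

Now take one mouse, pool both sounds and all days, and z-score each measure. Pooling matters, because standardizing each sound separately erases the difference you want. Run principal component analysis on that mouse alone, without sound labels, and point the first component toward stronger approach. Repeat for every mouse, average scores by sound and day, and test age × sound and age × sound × day in a mixed ANOVA.

An age gap confined to raw measures suggests different styles, while one surviving in the composite better supports impairment. The composite has had little validation, so check it against each mouse's curves.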